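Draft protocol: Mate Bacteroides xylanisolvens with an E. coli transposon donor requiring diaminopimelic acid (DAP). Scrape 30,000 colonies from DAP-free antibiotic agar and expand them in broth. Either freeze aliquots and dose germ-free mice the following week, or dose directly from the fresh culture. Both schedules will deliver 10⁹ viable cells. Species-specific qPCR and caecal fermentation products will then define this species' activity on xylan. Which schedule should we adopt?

Comments: Death during freezing might seem to reduce the dose, but both schedules specify the same viable count. The more important feature is that a second organism is deliberately added and then presumed gone. A rare holdover matters little in a crowded community, but can become a major resident of an empty one, and dosing cannot be undone.

The holdover here would be E. coli. It is usually resistant to the selecting drug and can get through DAP deprivation, possibly because neighbouring cells feed it. Its fermentation could add to or subtract from the products you assign to B. xylanisolvens, and qPCR for that species would give no warning.

Choose the frozen aliquots, since the extra week lets you look for the donor in the very material the mice will receive.

1. Plate the expanded culture and a thawed aliquot in air, with and without DAP. Colonies confined to DAP plates point to donor, and colonies on both point to an escapee or another contaminant.
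2. If donor is found, apply a separate counterselection that the recipient tolerates, and reassess purity and insertion diversity before dosing.
3. Test the mice even after a clean result, using shotgun profiling with germ-free, blank and donor-spiked controls.
4. If culture and donor markers confirm carryover, report both loads, and reproduce key differences with pure wild type before crediting them to B. xylanisolvens.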